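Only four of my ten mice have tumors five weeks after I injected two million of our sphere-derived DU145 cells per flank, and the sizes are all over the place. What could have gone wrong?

My best bet is that the cells were in poor shape or unevenly delivered. Two million DU145 cells should take in most immunodeficient mice, and poor take with scattered sizes suggests that each site received a different live dose. I'd consider these causes, in order:

- The spheres may have yielded dying or clumped cells, since large ones develop necrotic centers and need harsh digestion. Harvest at about 100 to 150 µm, dissociate gently with Accutase, strain at 40 µm and aim for 90% viability.
- The cells may have lacked matrix support. If you used PBS alone, switch to 100 µL of 1:1 cold PBS and Matrigel, which usually improves take.
- Cells may have settled, deteriorated or leaked during injection. Keep them on ice, inject within 30 to 60 minutes and remix before loading each syringe. Tunnel a 25 to 27 gauge needle under the skin and pause before withdrawing.
- The hosts may have cleared some grafts, particularly if they are nudes, which retain NK cells. Male NSG mice aged six to eight weeks are more permissive.

The quickest check is to compare tumor size with injection order. Failures late in the session point to cells dying while they waited. If you injected both flanks, disagreement within a mouse suggests delivery, while paired failures suggest the host or a shared syringe. You can also do a mock preparation and count live cells through the needle at zero, 30 and 60 minutes. Test for mycoplasma while you're at it.

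Keep the six negative mice another three to four weeks if your protocol allows, because five weeks can be early for a small surviving inoculum.

Before repeating the full study, try five mice with parental cells on one flank and sphere cells on the other, both in Matrigel. If only the parentals grow, derive fresh spheres from authenticated, early-passage stock. If both struggle, thaw a new vial and move to NSG.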